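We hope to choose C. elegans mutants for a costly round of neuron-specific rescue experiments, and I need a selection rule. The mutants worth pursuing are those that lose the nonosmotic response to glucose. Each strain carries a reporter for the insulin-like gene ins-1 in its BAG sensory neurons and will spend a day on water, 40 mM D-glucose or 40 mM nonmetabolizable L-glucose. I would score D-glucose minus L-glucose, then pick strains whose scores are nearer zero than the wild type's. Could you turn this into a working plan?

Change the score first. In C. elegans, a day on 40 mM L-glucose lowers the BAG ins-1 reporter, as D-glucose does, while equimolar sorbitol does not. Your subtraction would cancel some or all of the response you want, making responsive and unresponsive strains hard to distinguish.

1. Prepare four conditions per strain. Spread 10 mL plates with 400 µL of water or of 1 M D-glucose, L-glucose or sorbitol.
2. Dry them for 24 hours, seed with E. coli OP50, and wait two nights at room temperature.
3. Expose mid-fourth-stage larvae for 24 hours at 20°C, including wild type in every batch, and image them under the same settings.
4. Within each strain, compare each glucose with water and with sorbitol, using confidence intervals. Wherever L-glucose differs from both, it cannot serve as background.
5. If a mutant responds similarly to all three solutes, suspect osmolarity and confirm with a chemically unrelated solute. Try such a solute first if sorbitol is ambiguous, too.
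6. Score D-glucose minus sorbitol. Estimate the difference between each mutant's score and the wild type's, and shortlist those with a clearly smaller response.

**The scientist writes back:** "Why would a sugar they can't burn do anything? Don't we have to know that before picking strains?"

**The expert replies:** "The cause is unsettled. Both sugars might react chemically with proteins, which is called glycation. Or D-glucose might act through metabolism while L-glucose changes feeding or sugar transport. You don't have to resolve that to choose strains. Under either explanation, L-glucose does something beyond adding osmolarity, and subtracting it distorts your score. Rank the mutants against sorbitol and begin rescue work with the clearest losses."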